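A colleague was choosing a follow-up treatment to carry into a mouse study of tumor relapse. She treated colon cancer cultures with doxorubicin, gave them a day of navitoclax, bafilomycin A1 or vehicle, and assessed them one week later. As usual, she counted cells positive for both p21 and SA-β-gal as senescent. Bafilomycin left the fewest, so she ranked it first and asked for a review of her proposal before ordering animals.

Redo the ranking with a definition that does not require SA-β-gal before committing any animals. A day of bafilomycin can almost erase this lysosomal activity a week later while enlarged, p21-rich cells remain. Pairing the stain with p21 offers no protection, because a double-positive score fails whenever either marker fails. Her winner may have cleared nothing.

She should first recount the existing images by size and p21, using the untreated 95th percentiles as cutoffs. In a repeat, she should also require no EdU uptake over 24 hours and measure DNA content with propidium iodide. The fraction of intact single cells above 4C, multiplied by the cell count, gives polyploid cells per dish. Candidates should be ranked on the numbers remaining, because percentages shift when diploid regrowth is delayed.

Real clearance should lower those numbers and be accompanied by cell death. A relapse proposal also needs regrowth data, since some polyploid cells yield progeny. These scores are not widely validated, so she should confirm that they roughly match SA-β-gal in the doxorubicin-plus-vehicle cultures.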